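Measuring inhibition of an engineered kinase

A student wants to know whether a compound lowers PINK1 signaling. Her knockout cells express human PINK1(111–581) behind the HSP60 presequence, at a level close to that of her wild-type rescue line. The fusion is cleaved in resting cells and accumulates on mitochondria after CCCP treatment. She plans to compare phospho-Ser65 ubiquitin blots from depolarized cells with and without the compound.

Her plan is sound. Retargeted PINK1 becomes misleading when it is anchored directly in the outer membrane, where it can accumulate without detectable ubiquitin or Parkin phosphorylation, probably because it bypasses the TOM import complex. The HSP60 presequence delivers this fusion through TOM, and its basal cleavage is evidence of import. The fragment also retains the helix beginning at Ile111 that packs against the C-terminal extension. It should activate on depolarization, so the ordinary comparison applies.

1. Plate the fusion line beside knockout cells expressing wild type and kinase-inactive D384A at comparable levels.
2. Add the compound or its solvent. Within each group, treat with vehicle or 10 µM CCCP for three hours.
3. Harvest with phosphatase inhibitors and prepare mitochondrial fractions. Check OPA1 cleavage to confirm that depolarization occurred with and without the compound.
4. Blot separately for total PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin, keeping exposures in the linear range.
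5. Divide each signal by a mitochondrial loading control, and express it relative to depolarized wild type without compound.
6. Confirm that CCCP induces phospho-ubiquitin in wild-type and fusion cells but not in D384A cells. Experience with retargeted PINK1 differs between laboratories, and these lanes verify the expected behavior locally.
7. Compare compound with solvent in the depolarized fusion line across independent experiments.

A reproducible fall in phospho-ubiquitin means that the compound lowers PINK1 signaling. If PINK1 abundance also falls, reduced accumulation may contribute. If abundance and phospho-Ser228 are preserved, the effect probably lies after autophosphorylation, for example in substrate recognition. The student can proceed with the construct she has.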